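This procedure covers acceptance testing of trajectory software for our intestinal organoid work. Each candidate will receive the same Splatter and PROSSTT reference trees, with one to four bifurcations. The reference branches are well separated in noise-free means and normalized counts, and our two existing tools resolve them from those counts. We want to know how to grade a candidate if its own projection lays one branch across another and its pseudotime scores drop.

Overlap calls a benchmark into question when the simulated branches might never have been properly apart, a concern with Splatter trees whose endpoints lie near earlier segments. These reference branches are separate in expression space, and other tools recover them from identical input. Mixing in the candidate's projection is therefore its own error, and normal grading applies.

1. Run the candidate with its documented preprocessing and settings, so that the grade reflects the tool as it is meant to be used.
2. Score pseudotime and branch assignments against the truth at every bifurcation count, since a single average can conceal where performance drops.
3. Keep all trees on which the projection mixes branches. Removing them would hide the weakness this test is meant to catch.
4. File the projection beside the results from the existing tools, so that a later reader can see the same data were resolvable.
5. Count the errors against the candidate, and retain the existing tools for any level of branching at which it misses our acceptance standard.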